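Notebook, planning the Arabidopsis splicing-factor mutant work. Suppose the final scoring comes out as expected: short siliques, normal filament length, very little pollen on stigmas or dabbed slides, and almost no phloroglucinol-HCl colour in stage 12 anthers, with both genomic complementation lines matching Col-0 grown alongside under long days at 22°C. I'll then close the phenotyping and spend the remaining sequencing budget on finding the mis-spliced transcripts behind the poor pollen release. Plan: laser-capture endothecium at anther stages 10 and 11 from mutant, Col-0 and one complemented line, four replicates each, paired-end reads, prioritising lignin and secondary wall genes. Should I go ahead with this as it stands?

Before the last of the money goes, I should ask what those scores would actually establish. A second mutation is an unlikely explanation, because two independent genomic lines restore the phenotype. Heat or a chamber problem is equally unconvincing with fertile Col-0 alongside at 22°C. Normal filaments mean the anthers can reach the stigma, and they also make a general jasmonate deficiency less attractive.

What bothers me is my own phrase, poor pollen release. Bare stigmas and empty dabbed slides show that little pollen comes out, but nothing on my list shows that there is pollen inside. Anthers whose microspores aborted after a meiotic or tapetal failure would give both results, along with short siliques. A splicing factor could easily act that early, and complementation would rescue either defect.

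Does the phloroglucinol result settle it? Missing lignin fits an endothecium that forms properly and then fails to thicken. It also fits an anther that arrested earlier, or one that never made a proper endothecium. Many pollen abortion defects leave thickening intact, so the stain does favour my interpretation, but it cannot place the first failure. If that comes before stage 10, I could capture abnormal cells, find wall transcripts duly disturbed, and mistake consequences for targets, with no budget left to sample the right tissue.

Looking inside costs very little. Alexander staining of undehisced anthers takes about a day and shows whether they hold plenty of filled grains. Toluidine blue sections from roughly stages 5 to 13 would show the wall layers, tapetum and stomium, and I need to practise staging sections for the capture anyway.

I'll hold the sequencing until I have done those two checks on mutant and Col-0. I think an endothecial defect is more likely than not, but that is too thin for my only run. Plentiful normal pollen trapped behind an intact, unthickened endothecium sends the plan ahead unchanged, while an earlier failure moves the capture to that tissue and stage.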